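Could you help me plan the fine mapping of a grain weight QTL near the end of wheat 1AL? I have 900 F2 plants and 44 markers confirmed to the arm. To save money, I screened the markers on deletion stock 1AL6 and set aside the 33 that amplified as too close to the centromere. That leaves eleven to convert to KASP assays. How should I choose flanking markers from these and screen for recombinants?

Put the 33 back first, because your closest flanking markers could be among them. Despite its nominal 0.56 breakpoint, 1AL6 retains some distal sequence, so a band does not establish a proximal position. How many markers this affects is unknown. Score all 44 on 1AL1 (0.17) and 1AL3 (0.61), checking that everything missing from 1AL3 is also missing from 1AL1. Markers absent from both belong to 0.61–1.00. Convert the polymorphic ones, order them by linkage in a subset of your F2, and screen all 900 with the pair flanking the QTL interval.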